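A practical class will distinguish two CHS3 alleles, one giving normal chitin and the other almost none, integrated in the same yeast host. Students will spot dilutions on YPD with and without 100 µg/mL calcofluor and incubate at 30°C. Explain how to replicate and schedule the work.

Model answer: One fixed challenge decides the result, which is risky when a weak response might fall below threshold. Modest pressure gradients, for example, rarely inhibit contractions in long lymph vessel segments, probably because shear is too low. Similarly, YPD with 50 µg/mL calcofluor can hide partial chitin restoration, while 100 µg/mL can inhibit trafficking mutants without extra chitin. Such work calls for neutral-buffered synthetic complete medium at 50 µg/mL.

Here, however, the difference is large and the host is shared. There is no faint response to miss and no differing trafficking defect to mislead, so the higher dose on YPD is suitable. Spot three independent cultures per allele in tenfold dilutions, with both alleles on each plate, and score on days two and three.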